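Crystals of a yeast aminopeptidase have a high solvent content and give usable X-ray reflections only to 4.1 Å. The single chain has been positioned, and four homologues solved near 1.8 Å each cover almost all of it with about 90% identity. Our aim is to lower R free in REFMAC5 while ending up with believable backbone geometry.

Disorder erases the high-angle reflections, leaving coordinates underdetermined. Homologues can supply the missing distances, so begin with 40 cycles under ProSMART restraints, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2 and no jelly-body term.

Borrowed distances are partly wrong for this crystal, and keeping them throughout would preserve those errors. Hence a second run of 20 cycles replaces them with jelly-body restraints at sigma 0.01, which steady the model while the data adjust it.

Parameter counting suggests that riding hydrogens could only help. In fact, past 3 Å they generally leave R free about half a point higher, so use MAKE HYDROGEN NO. This cannot be derived and may vary between versions, but a matched pair of runs will test it. Keep the X-ray weight automatic too, since fixing it low usually does worse.

Repeat with different homologue sets and minimise R free + c × (shortfall from the best MolProbity percentile). The factor c is the ratio of the R free range to the percentile range, or zero when percentiles tie. Finally, check the Ramachandran plot and difference maps.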